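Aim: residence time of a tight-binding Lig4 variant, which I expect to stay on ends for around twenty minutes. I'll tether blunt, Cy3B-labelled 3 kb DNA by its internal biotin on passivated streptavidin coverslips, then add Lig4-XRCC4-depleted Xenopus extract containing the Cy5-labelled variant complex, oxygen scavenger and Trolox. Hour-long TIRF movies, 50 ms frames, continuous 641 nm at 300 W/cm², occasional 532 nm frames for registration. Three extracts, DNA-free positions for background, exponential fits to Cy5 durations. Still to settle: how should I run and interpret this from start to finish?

A Cy5 spot reports a dye that is both present and still fluorescent, so dissociation and bleaching look alike, and their rates add. At 300 W/cm² and 641 nm, the flux is about 10²¹ photons per cm² per second, giving roughly a million excitations per second. Twenty minutes would demand about a billion cycles. Even with scavenger and Trolox, a rough expectation for dye survival is tens of seconds to a couple of minutes. Bleaching would therefore outrun dissociation by tenfold or more, and a ligase that never left would give nearly the same tidy exponential as the expected variant. Three extracts would reproduce the error, and DNA-free positions would not expose it. Subtracting the bleaching rate would leave a small difference buried in uncertainty.

A long-lived spot also need not mark a free end. If the DNA is ligatable, its two ends can join in extract during the hour, and a tight-binding variant might remain on the product. A comparison with non-ligatable ends would show whether this contributes appreciably.

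As planned, the experiment will mainly measure Cy5 survival and greatly underestimate residence, so the illumination must change. A reasonable start is one 50 ms exposure every 10 seconds, shuttered between frames, which cuts the dose 200-fold. Lowering the intensity to around 50 to 100 W/cm², if detection allows, should extend dye survival to hours. Calibrate this with immobilised Cy5 complex in the same extract, including the 532 nm frames, and keep the chamber sealed and drift corrected.

Then record at several intervals, such as 5, 10 and 20 seconds, with identical exposures. Fit background-corrected survival curves, bridging brief blinks and treating events that outlast the movie as censored. Plot the observed loss rate against frames per second: the slope gives bleaching per frame, and the intercept gives the dissociation rate. An intercept near 0.05 per minute would support a twenty-minute residence, while one indistinguishable from zero supports only a lower bound.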